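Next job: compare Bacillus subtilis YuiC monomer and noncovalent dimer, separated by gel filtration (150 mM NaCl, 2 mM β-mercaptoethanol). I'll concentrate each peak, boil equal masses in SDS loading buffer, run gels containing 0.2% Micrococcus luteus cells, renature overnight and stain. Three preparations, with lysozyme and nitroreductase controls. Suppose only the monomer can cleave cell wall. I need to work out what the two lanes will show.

Let's track what each sample is by the time it meets the cell wall. Could monomer and dimer interconvert after gel filtration, especially during concentration? They could, although species that resolve into separate peaks exchange slowly on the column's timescale. Either way, the next step makes that irrelevant.

Boiling in SDS unfolds YuiC and separates the noncovalent dimer. Both samples become the same polypeptide, and equal masses give equal numbers of chains at the same gel position. Overnight they refold under identical conditions, with no memory of their original peak. For the lanes to differ, we'd need a covalent difference, such as clipping, or dimer that survives boiling, and we have no reason to expect either. Lysozyme and nitroreductase check the assay but cannot reveal this loss of history.

So, provided YuiC refolds, both lanes will show similar clearing at the monomer's molecular weight, even though only the monomer is active. If it fails to refold, both will be blank. To compare the species, we should assay fresh fractions under native conditions, following cell-wall turbidity or release of labelled fragments, and repeat gel filtration after equivalent incubation to check that the dimer has stayed a dimer.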